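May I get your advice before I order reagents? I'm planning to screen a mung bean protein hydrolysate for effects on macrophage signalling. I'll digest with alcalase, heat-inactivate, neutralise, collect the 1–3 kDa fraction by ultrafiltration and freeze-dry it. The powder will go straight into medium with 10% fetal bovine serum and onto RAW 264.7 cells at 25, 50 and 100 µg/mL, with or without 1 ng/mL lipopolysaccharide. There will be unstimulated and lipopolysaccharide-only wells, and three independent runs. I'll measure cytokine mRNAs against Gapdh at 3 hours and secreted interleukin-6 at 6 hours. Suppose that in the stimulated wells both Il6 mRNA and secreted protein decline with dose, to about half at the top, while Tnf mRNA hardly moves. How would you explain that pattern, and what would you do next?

Let's draw the two genes side by side. Tnf is a primary response gene, switched on quickly by factors already in the cell. Il6 needs newly made regulators such as IκBζ, plus chromatin remodelling, so we can inhibit it while sparing Tnf.

Now we ask what else the treated wells receive. Neutralisation leaves salt, but even if the powder were all sodium chloride, the top dose would add under 2 mM to medium containing over 100 mM. Alcalase, at about 27 kDa, has been heated and should be held back by the 3 kDa membrane. Stray endotoxin added alongside the stimulus should raise cytokines, and our hydrolysate-only wells would reveal it. None of these fits well.

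Next, does normalising to Gapdh cancel what we think it does? It could hide cell loss, or shift with treatment. But a Gapdh shift would move both transcripts together, and cell loss alone would not halve Il6 relative to Tnf in the same RNA. The secreted protein also agrees without depending on Gapdh.

The more serious question is whether every well sees the same effective stimulus. Peptides are in huge excess and might bind some lipopolysaccharide. That would normally lower both transcripts at a modest dose like 1 ng/mL, but it could mimic selectivity if Tnf has already plateaued in our cells.

Our best working explanation is a real, preferential reduction in Il6 expression, probably through the secondary response programme or transcript stability, with early signalling largely intact. I'd go ahead and order. Next we titrate lipopolysaccharide to see whether simply giving less reproduces the pattern, and repeat with Pam3CSK4, checking viability alongside. If the selectivity holds, we measure Nfkbiz and IκBζ protein at one to two hours, add Il1b and Lcn2, and compare nascent with mature Il6 RNA. Then we fractionate to establish whether a peptide carries the activity.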